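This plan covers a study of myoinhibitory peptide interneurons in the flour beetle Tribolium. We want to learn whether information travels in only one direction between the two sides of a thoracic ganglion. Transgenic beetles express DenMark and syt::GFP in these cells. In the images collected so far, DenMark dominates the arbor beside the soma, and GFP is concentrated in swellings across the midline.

**Deciding comparison.** One-way flow requires that the arbor beside the soma lack outputs, which the present images cannot establish. The syt::GFP reporter may predominantly mark peptide-filled dense-core vesicles, so it can shine in the opposite swellings while missing clear-vesicle synapses nearby. We will generate an nsyb::GFP line and compare both reporters with peptide immunostaining in individually traced, membrane-labeled cells.

**Scoring.** Input, synaptic output and peptide release will each receive a separate score. Punctate nsyb::GFP in a peptide-negative, DenMark-positive arbor will count against one-way flow. We will favor an input-only reading only if both vesicle reporters are absent there.

**Confirmation.** Disputed arbors will be serially sectioned for immunogold electron microscopy, including the stretches between swellings. An output requires clustered clear vesicles or a dense bar across from a postsynaptic thickening. Peptide-poor profiles often escape gold labeling, so a low count will not be interpreted as rarity.

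**Scope.** The proposed vesicle preferences rest on staining in one Drosophila cell class. The ultrastructure will be our check on whether they hold in beetles.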